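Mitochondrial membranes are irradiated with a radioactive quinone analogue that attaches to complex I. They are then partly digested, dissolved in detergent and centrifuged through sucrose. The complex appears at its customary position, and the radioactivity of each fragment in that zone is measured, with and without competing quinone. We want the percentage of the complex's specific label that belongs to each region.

Let T be the specific label originally on the complex. Cleavage divides it among fragments, and detergent may release some of them. If released regions carry a fraction f, the zone retains T(1 − f). A fully retained region with label L has apparent share p = L/[T(1 − f)]. Its true share is therefore L/T = p(1 − f).

Can position reveal f? At constant shape and density, losing a mass fraction m multiplies sedimentation by (1 − m)^(2/3). For m = 0.05, the slowing is about 3%, yet that small mass could carry most of the label. Thus f, which may be zero, must be measured.

Run gels of every fraction and the pellet. For fragment i in fraction j, let D(i,j) be counts without competitor minus counts with it, and a(j) the proportion loaded. Then L(i) = Σj D(i,j)/a(j), and its share is L(i)/ΣL.

Other quinone-binding proteins also give positive D, so admit only bands assigned to complex I by sequencing or mass spectrometry. Check ΣL against undigested complex. Also inspect an unfractionated digest of labeled, purified complex for bands missing from the zone, remembering that purification can affect both labeling and cleavage.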